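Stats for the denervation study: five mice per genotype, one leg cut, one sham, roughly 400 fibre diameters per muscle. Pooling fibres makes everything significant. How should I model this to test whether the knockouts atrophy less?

Use a linear mixed model on log diameter and test the genotype by denervation interaction, which asks directly whether knockouts lose proportionally less. Pooling treats 8,000 fibres as independent when you have only ten mice.

In R, with lmerTest loaded:

`lmer(log(diameter) ~ genotype * treatment + (1 | mouse) + (1 | mouse:treatment), data = d)`

The first random effect pairs the legs, and the second represents each muscle. Keep that second term, or the interaction is still tested against fibre-level noise. Use Kenward-Roger or Satterthwaite degrees of freedom, which should come out near eight. If you get thousands, check the specification and whether the muscle variance was estimated as zero.

With wild type and sham as reference levels, a positive interaction means less atrophy in knockouts. Exponentiating it gives the ratio of retained diameter, so retaining 80% versus 70% would give 1.14. Report that with its 95% confidence interval.

A simpler, equally defensible option is to average log diameter per muscle, subtract sham from denervated for each mouse, and compare the five differences per genotype with Welch's t-test. It should agree closely, and I'd use it if the mixed model gives a singular fit.

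A few things are worth checking before you write it up:

- Plot each mouse's paired means and compare sham legs, since smaller starting fibres in knockouts complicate a claim of protection.
- Use minimum Feret diameter, measured blind, because it is less sensitive to oblique sections.
- Consider fibre type, since types atrophy at different rates and a shifted composition can mimic protection.
- Don't infer a difference because atrophy is significant in one genotype and not the other.

Five mice per group gives 80% power only for differences of about two standard deviations in the per-mouse response, so a nonsignificant result may be inconclusive. If the interval is wide, more mice will help far more than more fibres.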